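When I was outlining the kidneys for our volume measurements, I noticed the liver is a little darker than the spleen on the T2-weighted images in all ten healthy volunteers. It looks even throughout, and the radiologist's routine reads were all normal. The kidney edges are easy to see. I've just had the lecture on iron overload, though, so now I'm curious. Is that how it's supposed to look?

Yes, that's how it's supposed to look. Healthy liver has a shorter T2 than the spleen, which holds more blood and water, so it appears darker on T2-weighted images. An even appearance in all ten volunteers, with normal reads, is just what you'd expect.

To connect it with your lecture, try these comparisons:

1. Compare the liver with the back muscles. Normal liver is usually a little brighter, while substantial iron makes it darker than muscle, most clearly on gradient echo images.
2. Look at the spleen. It should be fairly bright on T2. Transfusional iron tends to darken both organs, whereas hereditary haemochromatosis usually spares the spleen.
3. Check the in-phase and opposed-phase images, if you have them. Iron causes signal loss on the later echo, usually the in-phase one, while fat causes loss on the opposed-phase image.

Nothing you describe calls for extra scans or affects your kidney volumes, so carry on outlining.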